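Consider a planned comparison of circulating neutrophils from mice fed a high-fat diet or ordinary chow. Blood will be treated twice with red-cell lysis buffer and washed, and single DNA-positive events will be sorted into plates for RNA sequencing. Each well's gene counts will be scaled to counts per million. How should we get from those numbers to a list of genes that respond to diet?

A hasty list could call genes repressed when only their denominator has grown. Despite this cleanup, a large minority of wells may contain haemoglobin RNA.

Let a well yield L leukocyte counts and G globin counts, so its globin fraction is f = G/(L + G). A gene with x counts then has

CPM = 1,000,000 × x/(L + G) = (1 − f) × 1,000,000 × x/L.

A tiny f changes almost nothing, whereas f = 0.5 halves apparent expression. We therefore record G and f, and examine them by diet, mouse and plate.

Expression is modelled on a log scale, so we summarise globin likewise, as S = the mean of log(CPM + 1) over Hba-a1, Hba-a2, Hbb-bs and Hbb-bt.

When globin is common and substantial, deleting positive wells sacrifices usable cells, so we keep clear neutrophils with adequate L. The algebra does not prove that adjusting for S removes the bias. Hence we fit diet alone, then diet plus S, then diet in wells where G = 0, and list the genes on which the three fits agree.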